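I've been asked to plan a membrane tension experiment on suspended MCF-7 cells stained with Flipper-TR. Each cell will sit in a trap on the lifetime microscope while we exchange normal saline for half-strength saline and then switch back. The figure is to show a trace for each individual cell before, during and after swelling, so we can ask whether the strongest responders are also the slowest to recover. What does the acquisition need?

Would fixing help me? It earns its place when a response is too fleeting or awkward to catch on the microscope, since prestained MCF-7 suspensions still show a raised lifetime if paraformaldehyde reaches them before they recover. But I need repeated readings from the same cell, and a fixed cell supplies only one moment. Separate aliquots could never link one cell's peak to its own recovery.

I'll image live as usual, recording each trapped cell's equator at baseline and through both exchanges, then plotting the dominant lifetime from a double-exponential fit against time.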